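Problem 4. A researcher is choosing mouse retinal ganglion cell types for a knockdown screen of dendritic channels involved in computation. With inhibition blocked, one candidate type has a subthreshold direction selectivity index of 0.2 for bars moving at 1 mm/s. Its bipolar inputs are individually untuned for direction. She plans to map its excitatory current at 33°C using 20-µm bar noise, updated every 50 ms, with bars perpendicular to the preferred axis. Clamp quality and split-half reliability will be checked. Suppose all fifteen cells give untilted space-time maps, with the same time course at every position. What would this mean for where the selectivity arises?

Start with what a tilt would represent. Individually untuned bipolar inputs can produce a directional sum if slow inputs lie on one side of the field and fast inputs on the other, so that their responses coincide for one direction. Identical time courses at every position argue against that arrangement, provided the measurement could have revealed it.

Consider resolution first. At 1 mm/s, a bar crosses a field of, say, 200 µm in 200 ms. Useful delays would span tens of milliseconds or more, which reliable maps with 50-ms updates should detect across ten positions. The bars are correctly oriented, and 33°C is warm enough for reasonably normal kinetics. Poor clamp or noisy estimates could blur differences, but both are being checked, and fifteen consistent cells make chance an unattractive explanation.

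Next consider the clamp itself. Holding voltage steady largely suppresses the contribution of voltage-gated dendritic channels. That is useful here, because it isolates the input. A dendritic mechanism would be expected to give exactly these untilted maps, although the maps would provide no direct evidence of it.

The stimulus is harder to dismiss. Continuous noise also adapts the retina, altering bipolar gain and kinetics and depressing release. Timing differences available to a lone bar entering a rested field could shrink under noise. Moreover, the map captures only the linear response, whereas a moving bar recruits neighbours in sequence and can engage nonlinear interactions. Even a separable map with a lopsided spatial profile can yield different peak currents in the two directions. An index of 0.2 is modest enough for such effects to matter.

The result would therefore argue strongly against a fixed gradient of input delays under noise, while leaving the origin of selectivity unresolved. Dendritic channels become more plausible, but are not established. Before selecting this type, she should record excitatory currents to the original moving bars in the same cells, with inhibition blocked. Matching currents alongside tuned voltage would justify the screen.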